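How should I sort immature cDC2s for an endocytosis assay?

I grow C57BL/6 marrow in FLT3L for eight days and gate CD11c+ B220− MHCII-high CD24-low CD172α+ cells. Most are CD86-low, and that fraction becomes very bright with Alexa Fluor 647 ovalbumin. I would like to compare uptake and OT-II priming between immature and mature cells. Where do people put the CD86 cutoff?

Best answer: The usual approach is to call the CD86-low fraction immature, but that enriches DC-lineage precursors wherever you put the cutoff. They can fill half of your parent gate, take up far more ovalbumin than cDC2s, and prime naive CD4 cells poorly. Switching to CD83 alone will not help, since they lack that too.

Add CD115, CX3CR1 and CD83, and stain cold because CD115 is easily lost. Within your existing gate, plot CD115 against CX3CR1, using fluorescence-minus-one controls to draw the boundaries. Take the double-negative cells as cDC2s, and only then divide them into CD83− immature and CD83+ mature cells. Collect the double-positive precursors in a third tube for comparison.

Measure uptake in each subset after one hour at 37°C, with a matching 4°C control. For priming, pulse the culture with 100 µg/mL ovalbumin for 30 minutes, wash, sort, and titrate against 25,000 naive OT-II cells for three to five days.

Your immature cDC2s will probably look much dimmer than you are used to, but they should prime strongly.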